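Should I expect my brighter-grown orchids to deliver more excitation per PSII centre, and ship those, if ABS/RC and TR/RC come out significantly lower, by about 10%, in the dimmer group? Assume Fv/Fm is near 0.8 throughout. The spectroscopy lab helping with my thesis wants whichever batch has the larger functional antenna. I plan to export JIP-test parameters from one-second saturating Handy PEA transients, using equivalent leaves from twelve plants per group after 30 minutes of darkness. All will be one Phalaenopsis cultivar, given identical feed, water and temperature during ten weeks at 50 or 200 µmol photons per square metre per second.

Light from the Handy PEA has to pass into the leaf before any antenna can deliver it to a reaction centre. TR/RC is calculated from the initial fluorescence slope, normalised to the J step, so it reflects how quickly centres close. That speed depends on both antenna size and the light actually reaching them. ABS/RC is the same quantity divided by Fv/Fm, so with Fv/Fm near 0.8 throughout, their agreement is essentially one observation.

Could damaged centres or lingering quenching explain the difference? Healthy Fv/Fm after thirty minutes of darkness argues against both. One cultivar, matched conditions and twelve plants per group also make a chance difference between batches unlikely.

Does fluorescence track closure in the same way in both groups, though? The calculation assumes independent centres. If closed centres pass excitation to open neighbours, the early rise flattens and trapping is underestimated. Whether your groups differ in this cannot be reasoned out. As an empirical matter, dim-grown orchids can appear better connected, enough to reverse such a ranking, though the evidence is thin and the interpretation debated.

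Your raw traces allow a check, using an adopted model recipe. Read F50, F100 and F300 at those times in microseconds, FJ at 2 ms, and Fm. The observed rise is W = (F100 − F50)/(FJ − F50), and the unconnected expectation is WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). With VJ = (FJ − F50)/(Fm − F50), the curvature is C = (WE − W)/[VJ × W × (1 − WE)].

Do not ship on the exported values. Multiply each trace's fluxes by its own 1 + C and send the batch that is then higher, reporting both versions and saying so if no clear difference remains.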